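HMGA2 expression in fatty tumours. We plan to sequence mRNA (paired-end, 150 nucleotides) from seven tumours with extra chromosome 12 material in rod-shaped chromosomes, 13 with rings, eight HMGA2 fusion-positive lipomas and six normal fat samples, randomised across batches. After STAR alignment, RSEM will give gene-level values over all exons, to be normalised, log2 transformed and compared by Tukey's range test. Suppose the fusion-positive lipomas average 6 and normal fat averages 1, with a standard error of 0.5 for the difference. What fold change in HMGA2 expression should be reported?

We should report about 32-fold higher gene-level HMGA2 expression in fusion-positive lipomas than in normal fat. The difference is 6 − 1 = 5 log2 units, and 2^5 = 32, a ratio of geometric means. The unadjusted 95% interval is roughly 16- to 64-fold, widening to about 12- to 82-fold with Tukey's adjustment.

Fusions typically retain exons 1–3 and lose the 3' end, so could pooling all exons mislead us? Reads from the retained exons still count towards HMGA2. Missing exons would tend to understate the rise in transcript copies, and could not create it. The figure stands as the gene-level measure we specified, and it shows strong overexpression.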